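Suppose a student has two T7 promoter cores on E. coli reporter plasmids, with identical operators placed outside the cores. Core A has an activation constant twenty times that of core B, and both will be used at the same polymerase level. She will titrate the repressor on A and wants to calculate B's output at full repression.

Repressed T7 promoters in E. coli settle above background, at a floor that depends on the operator and grows with drive, x = polymerase level/activation constant.

**What should she fit?**
She should use G = β + αx^m/[1 + x^m + (R/K_R)^n] + δx, where R is repressor level. Unrepressed measurements supply amplitude α and exponent m. Her titration supplies K_R, n and δ for this repressor and operator arrangement. Without δx, both cores would fall to background β, overstating repression.

**What does that predict for B?**
At saturating repressor, G approaches β + δx. B has twenty times the drive, so its predicted excess over background is twenty times A's. Copying A's plateau would underestimate it.

**When can she use the prediction?**
She first measures both constructs without polymerase to establish their backgrounds, and confirms that repressor expression still rises along the plateau. She then measures B's floor and compares it with the prediction on a log scale. If they match, she reuses δ across cores. Otherwise, she measures each condition.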